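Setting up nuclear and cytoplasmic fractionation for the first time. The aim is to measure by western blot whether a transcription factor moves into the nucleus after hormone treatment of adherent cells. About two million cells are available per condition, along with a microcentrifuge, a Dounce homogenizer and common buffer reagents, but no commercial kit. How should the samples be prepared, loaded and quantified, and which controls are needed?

I would use hypotonic swelling followed by brief detergent lysis. Two million cells is enough, and I would skip the Dounce because it loses material at this scale.

For a steroid hormone, first culture for 48 hours in phenol red-free medium with charcoal-stripped serum. Compare vehicle with hormone at about 15, 30 and 60 minutes. Keep everything cold, with protease and phosphatase inhibitors.

- Rinse and scrape in PBS, save 10% as whole-cell input, and pellet the rest at 500 g for 5 minutes.
- Swell for 15 minutes in 200 µL of 10 mM HEPES pH 7.9, 10 mM KCl, 1.5 mM MgCl2 and 1 mM DTT.
- Add NP-40 to 0.2%, vortex for 10 seconds, and check for free nuclei with trypan blue.
- Spin at 800 g for 5 minutes. Clarify the supernatant at full speed and keep it as cytoplasm.
- Wash the nuclei twice in detergent-free buffer, dissolve in 100 µL of SDS sample buffer, and heat. Sonicate or shear with a needle if viscous.

Load equal cell equivalents, such as 10% of each fraction, on one gel. Equal protein loading overrepresents nuclei. Probe both fractions for tubulin or GAPDH and for lamin B1 or histone H3. The input shows whether hormone changes total abundance, and a known responsive protein makes a useful positive control.

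Using unsaturated bands, calculate nuclear signal divided by nuclear plus cytoplasmic signal, across three independent experiments. Check loading with a total protein stain, comparing like fractions.

Practise on spare cells first. Tubulin in the nuclei calls for more washing or up to 0.5% NP-40, while lamin in the cytoplasm calls for gentler handling. Loosely bound factors can leak from nuclei even when the markers look clean, so work quickly and confirm by immunofluorescence.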